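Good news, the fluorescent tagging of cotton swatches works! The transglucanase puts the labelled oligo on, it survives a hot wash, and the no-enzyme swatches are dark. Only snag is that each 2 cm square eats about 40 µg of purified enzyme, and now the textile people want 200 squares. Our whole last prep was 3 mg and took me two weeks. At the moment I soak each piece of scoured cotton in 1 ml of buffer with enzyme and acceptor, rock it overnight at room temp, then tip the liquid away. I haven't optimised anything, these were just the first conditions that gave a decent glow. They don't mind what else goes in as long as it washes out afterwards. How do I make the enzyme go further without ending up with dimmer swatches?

Try adding BSA at 3% (30 mg/ml) and cutting the enzyme to 10 µg per square. Much of your enzyme is probably sticking to the fibres, where it reaches few cellulose chains. A cheap carrier protein can keep it mobile and stabilises dilute enzyme, but cotton has a large surface and the routine 0.1% can be far too little. The dose and gain may vary between enzymes, so titrate it. Soak the squares in BSA buffer for 30 minutes, blot them, and include BSA in the reaction too. Tween 20 at 0.05% rinses out more easily and is worth testing, though it may not match BSA.

Next, shrink the volume, since most of that millilitre never enters the cloth. A square should need only 100 to 200 µl, so 150 µl at your present concentration uses just 6 µg. Lay the squares flat in a sealed polythene bag, press out the air and turn it occasionally. Keep the acceptor concentration the same at first, then try doubling it if the glow fades, as there is now less per square.

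Time can also replace enzyme, so try 48 to 72 hours, with 0.02% azide if your safety rules allow. And save the liquid you tip away. If it labels a fresh square well, you can reuse it with a top-up. If it doesn't, even with fresh acceptor, the enzyme is being adsorbed or inactivated, and the additives are your best hope.

One trial should settle the recipe. Run duplicates of 2.5, 5 and 10 µg in 150 µl with 0, 0.1, 1, 3 or 5% BSA, or with Tween, alongside your current method and no-enzyme controls containing each additive. Using quarter squares with everything scaled down, this costs under 0.1 mg. Rinse thoroughly in cool detergent before the hot wash so that the BSA doesn't cook on, then photograph them dry at a fixed exposure. Choose the lowest BSA concentration that gives nearly maximal glow.

At 10 µg each, all 200 squares need 2 mg, comfortably within one prep. If they are still dim, try mercerised cotton, which is generally more accessible to enzymes, provided the textile people are happy with the change.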